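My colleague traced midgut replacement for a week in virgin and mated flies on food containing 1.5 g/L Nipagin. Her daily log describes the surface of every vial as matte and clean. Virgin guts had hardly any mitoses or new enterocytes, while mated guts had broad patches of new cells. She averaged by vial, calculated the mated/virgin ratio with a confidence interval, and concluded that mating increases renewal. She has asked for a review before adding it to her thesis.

Check the virgin baseline first, because the whole ratio depends on it. That baseline becomes unreliable when a microbial film develops on the virgins' food, as can happen in vials without larvae. The resulting stress drives stem cell division and can shrink, erase or reverse the difference between groups.

Here the surfaces were clean every day. The virgin guts agree with the log, since little replacement after one week is what we expect from a tissue that takes about a month to renew. Her controls were resting, and her comparison stands. There is no reason to add preservative or repeat the work on another recipe, and extra Nipagin could itself change the microbiota.

Her analysis is also appropriate. Flies in one vial share an environment, so she was right to count vials as replicates. For the thesis, she should show the absolute vial means beside the ratio and its interval, and state the recipe, transfer schedule and time since mating. She can then report, as she intended, that mating increased renewal in this strain under her conditions.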